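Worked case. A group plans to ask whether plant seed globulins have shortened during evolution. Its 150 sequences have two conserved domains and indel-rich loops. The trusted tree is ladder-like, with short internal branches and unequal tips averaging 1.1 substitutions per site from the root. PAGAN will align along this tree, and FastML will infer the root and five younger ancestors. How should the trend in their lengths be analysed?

A trend is being drawn through estimates whose quality may vary along the very axis under study. Whenever a processing choice improves one end of a series and degrades the other, differences in error can pass for real change.

The axis here is node depth, and the choice is the guide tree. For difficult simulated proteins, the true guide improves most of PAGAN's ancestors but impairs the oldest, through no known mechanism. Separately, most aligners yield overlong ancestors. Underalignment, which scatters homologous residues across columns, appears more damaging than overalignment, probably because it creates spurious ancestral residues. An inflated root would suggest shortening that never occurred. This evidence concerns smaller, ultrametric trees, so for the globulins it is a possibility to test.

The analysis should begin with sequences simulated on the group's own tree, with plausible, balanced insertion and deletion rates. Align them with PAGAN under both the supplied guide and its own, with guided PRANK, and with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), the leading candidate for the root. Reconstruct from untrimmed alignments on the trusted tree, using likelihood-based indel inference.

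At each of the six nodes, compare inferred sequence and length with the truth, without pooling. Then analyse the real proteins with the two best pipelines, and accept shortening only if both show more of it than they produce artificially.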